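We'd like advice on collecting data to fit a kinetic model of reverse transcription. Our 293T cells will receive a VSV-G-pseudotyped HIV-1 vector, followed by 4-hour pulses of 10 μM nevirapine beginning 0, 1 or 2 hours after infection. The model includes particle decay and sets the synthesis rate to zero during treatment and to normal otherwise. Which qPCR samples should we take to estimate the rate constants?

Measure the restart before fitting anything. On all three schedules, synthesis remains suppressed after medium exchange, so your model will overestimate recovery despite its decay term.

Sample late cDNA 0, 2 and 4 hours after each pulse, comparing a single exchange with repeated washes. Take matching samples from untreated and permanently inhibited cultures. Use the beginning of the rise as your criterion, since decay alone may depress the final yield.

If recovery is sluggish, try more washes, shorter pulses or a lower dose that you have confirmed still blocks adequately. If predictions overshoot your measurements, add a delay after removal or a fraction of particles that never resumes.

Are these fixes certain to work? No. The bench changes haven't been shown to accelerate recovery, and neither model term is validated, so reserve one schedule for testing predictions.

Keep the instant switch only for a removal procedure that gives a prompt rise. If neither does, reduce the dose or duration and recheck before collecting the full dataset.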